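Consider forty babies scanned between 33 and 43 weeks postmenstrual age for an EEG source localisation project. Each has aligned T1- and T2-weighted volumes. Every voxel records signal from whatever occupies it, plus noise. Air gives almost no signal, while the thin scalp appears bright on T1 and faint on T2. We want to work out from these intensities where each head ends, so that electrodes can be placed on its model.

Use T1 alone. Adding T2 to Betsurf can nearly double mean scalp error, perhaps because its faint edge misleads the fit.

Air and tissue form two T1 intensity groups. Total variance is fixed, so minimising variance within groups means maximising it between them. Therefore choose the threshold maximising w0 × w1 × (m0 − m1)², with w each group's voxel fraction and m its mean. Fill the mask in three planes and take its boundary.

Expect average accuracy like T1-only Betsurf, with much smaller worst errors. Evidence is limited, so check against hand tracings.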